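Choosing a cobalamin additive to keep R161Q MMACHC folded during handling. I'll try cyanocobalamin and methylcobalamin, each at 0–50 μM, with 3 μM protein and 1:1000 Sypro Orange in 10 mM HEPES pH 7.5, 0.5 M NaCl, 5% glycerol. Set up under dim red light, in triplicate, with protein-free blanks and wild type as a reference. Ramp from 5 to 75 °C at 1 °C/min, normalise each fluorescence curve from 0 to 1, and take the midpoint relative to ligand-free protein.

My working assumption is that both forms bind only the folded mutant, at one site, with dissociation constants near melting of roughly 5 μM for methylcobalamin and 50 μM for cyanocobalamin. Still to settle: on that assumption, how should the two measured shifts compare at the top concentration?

Methylcobalamin should give the larger upward shift at 50 μM, roughly three to three and a half times that of cyanocobalamin.

A ligand that binds only the folded state adds RT ln(1 + [L]/Kd) to the free energy of unfolding. With only 3 μM protein, free ligand stays close to 50 μM. The logarithmic term is therefore about ln 11, or 2.4, for methylcobalamin and ln 2, or 0.7, for cyanocobalamin. For modest shifts, the change in melting temperature is this term multiplied by RTm²/ΔH. Taking an illustrative unfolding enthalpy of 400 kJ/mol and a midpoint near 40 °C gives rough shifts of 5 °C and 1.4 °C. The ratio is firmer than either value, since the enthalpy largely cancels.

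Both cobalamins absorb where Sypro Orange is excited and emits, so I expect dimmer curves at the top concentration. To move a midpoint, however, that attenuation would have to change sharply across the transition or bury it in noise. Absorbance at 50 μM is only around 0.1–0.2 over a few millimetres, leaving ample signal, and the loss is nearly constant across the melt. Normalising from 0 to 1 removes such a scale factor, so it will not account for a gap of several degrees.

On these affinities, methylcobalamin is the better additive, occupying about 90% of the folded protein near melting, against about 50% for cyanocobalamin.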